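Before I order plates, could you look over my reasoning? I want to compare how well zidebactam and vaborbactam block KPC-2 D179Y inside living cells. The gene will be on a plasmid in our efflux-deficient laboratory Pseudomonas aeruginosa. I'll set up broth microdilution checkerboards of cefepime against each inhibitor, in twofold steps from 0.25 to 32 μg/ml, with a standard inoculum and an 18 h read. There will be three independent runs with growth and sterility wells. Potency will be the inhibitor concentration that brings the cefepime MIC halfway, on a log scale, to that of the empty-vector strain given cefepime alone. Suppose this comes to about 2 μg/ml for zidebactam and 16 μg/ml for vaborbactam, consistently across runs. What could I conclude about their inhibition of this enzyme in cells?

Your endpoint measures enzyme inhibition only if the inhibitor lowers the cefepime MIC by protecting it from KPC. That is reasonable for vaborbactam, which has essentially no antibacterial activity at these concentrations. Zidebactam, however, also binds PBP2 and is an antibacterial in its own right against P. aeruginosa. Its MICs are typically a few μg/ml and could be lower in an efflux-deficient strain. Below its MIC, it also enhances cefepime, which mainly attacks PBP3, without needing any β-lactamase to be present.

To matter, this effect would have to operate near 2 μg/ml, and that is just where I would expect it. It could supply much or all of the shift to your halfway point, and so the entire eightfold advantage. The empty-vector strain given cefepime alone cannot reveal this, because it never sees zidebactam. You may well find that zidebactam pushes the MIC below that supposed floor, or stops growth with no cefepime at all.

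The host's own AmpC is another possible target, but cefepime is fairly stable to it and induces it poorly. Unless your strain overproduces it, its contribution should be small.

You could therefore conclude that zidebactam potentiates cefepime in this strain at roughly eightfold lower concentration by mass, but not that it inhibits KPC-2 D179Y better. The vaborbactam shift probably does reflect inhibition, while the zidebactam value cannot be assigned to the enzyme. Before ordering, add inhibitor-only wells and full checkerboards on the empty-vector strain, or ideally one carrying a catalytically dead S70A version. Then ask how the MIC ratio between the enzyme-producing and control strains shrinks at each inhibitor concentration. If zidebactam stops growth before that ratio can be read, MICs cannot rank the two, and you will need a direct measure, such as short-term cefepime loss from intact cell suspensions by LC-MS, supported by purified enzyme kinetics.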